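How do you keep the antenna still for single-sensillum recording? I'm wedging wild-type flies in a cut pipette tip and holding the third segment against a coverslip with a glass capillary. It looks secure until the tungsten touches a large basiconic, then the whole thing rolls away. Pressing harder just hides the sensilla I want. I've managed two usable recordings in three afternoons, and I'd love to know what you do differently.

Put a narrow strip of double-sided tape on the coverslip and lay the antenna on that. The third segment is rounded and rotates at its joint with the second, so on bare glass it rolls however hard you press. Bring the coverslip up on wax or clay until the antenna rests flat without being stretched. Then use a finely pulled, slightly springy capillary, ideally on its own manipulator, to press into the groove between the second and third segments. That locks the pivot and leaves the large basiconics exposed. Set the angle by nudging the arista, then stick it to the tape too.

The next suspect is the tungsten, because a sharp tip should enter with very little force. If the sensillum bends or the antenna moves before you get in, re-etch it in 10% potassium nitrite or KOH at around 5 to 10 V, finishing at a lower voltage. Aim for a smooth taper to a micron or less, and check under your recording objective for a hook. One brush against the coverslip can ruin a tip, so prepare several.

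Direction matters as well. Aim at the base of the sensillum and advance along the electrode's axis, so that the force goes into the coverslip or toward the holding capillary. A sideways push across the top of the antenna will roll it. Once the tip is touching, a tiny advance or a light tap on the manipulator often pops it in.

To see which problem you have, watch one attempt at high power. If the head moves, wedge the fly further in, pack cotton behind it and wax the proboscis. If the segment swivels, reposition the capillary. If the cuticle dimples without giving, change the electrode.

Should it still roll, brace the far side with a second capillary. Remount any fly that isn't stable within about ten minutes, since a fresh mount is usually quicker than a rescue.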